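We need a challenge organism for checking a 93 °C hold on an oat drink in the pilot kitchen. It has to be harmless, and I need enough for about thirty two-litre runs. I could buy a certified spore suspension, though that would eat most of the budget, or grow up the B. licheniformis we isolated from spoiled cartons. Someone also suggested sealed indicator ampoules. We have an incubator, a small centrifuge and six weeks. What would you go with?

I'd use your B. licheniformis, since it is what actually spoils the product, but keep it in sealed tubes. It is normally risk group 1, though some strains make toxin, and loose spores would be hard to clear from the kitchen. Expect limited kill, as its D value at 93 °C is likely to be minutes to tens of minutes.

1. Have its identity confirmed, particularly to exclude the B. cereus group.
2. Away from the kitchen, grow one crop on 10 to 20 nutrient agar plates with 10 mg/L manganese sulphate, for five to seven days at 37 °C.
3. Wash four times in cold water, heat at 80 °C for 10 minutes, count and refrigerate.
4. By week three, measure survival in oat drink at 93 °C. If your hold barely touches it, rethink before doing thirty runs. Use that same stock throughout and remeasure if you change the washing, since further cleaning lowers the heat resistance of some Bacillus spores and might do so with yours.
5. For each run, submerge three thin sealed tubes of drink at 10^6 spores/mL beside a temperature logger. Chill promptly, count against an unheated control and discard the batch.

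Buy the certified suspension if an auditor requires it or your isolate sporulates poorly, but ask for resistance data near 93 °C. If the hold only targets vegetative pathogens, temperature logging is usually enough, and it is also the practical choice for a flow-through holding tube. Skip standard steam ampoules, which are made for 121 °C and would survive every run.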